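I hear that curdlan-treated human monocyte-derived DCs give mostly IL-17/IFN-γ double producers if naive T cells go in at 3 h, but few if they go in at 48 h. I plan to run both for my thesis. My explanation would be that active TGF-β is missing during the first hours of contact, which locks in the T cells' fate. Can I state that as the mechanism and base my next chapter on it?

You can state that too little active TGF-β causes the co-production, but the early lock-in is unproven. Double producers make up around three quarters of IL-17+ cells with 3 h priming and around a fifth with 48 h. Active TGF-β is undetectable for the first few hours after stimulation and present by 24 h, which fits your idea. However, DCs moved into co-culture at 3 h might never activate enough, and that would give the same outcome without any decisive early window.

Make 48 h your main condition and 3 h your control, with shared donors, identical washes and five days at 1:1. Supplement short-primed cultures with 20 ng/ml active TGF-β1, expecting a fall to roughly a fifth. Treat long-primed cultures with 5 µg/ml anti-TGF-βRII, expecting a rise to roughly two thirds. These treatments demonstrate dependence without showing when the signal is needed.

Base the chapter on TGF-β dependence, and present the early window as a hypothesis to test by delaying the supplement and following co-culture activity with reporter cells.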